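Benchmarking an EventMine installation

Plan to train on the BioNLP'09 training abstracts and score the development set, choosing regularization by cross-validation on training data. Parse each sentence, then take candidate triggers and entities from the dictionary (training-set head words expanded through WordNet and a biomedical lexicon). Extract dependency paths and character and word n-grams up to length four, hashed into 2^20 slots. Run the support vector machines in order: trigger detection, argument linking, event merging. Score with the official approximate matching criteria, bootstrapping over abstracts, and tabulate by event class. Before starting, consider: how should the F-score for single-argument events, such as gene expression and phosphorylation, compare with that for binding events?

Your comparison mostly turns on how much has to be right for an event to count. Gene expression and phosphorylation need a trigger and one theme, and their vocabulary is fairly stereotyped. Binding can take several themes, and the system must also decide whether they form one event or several. In "A binds B and C", every link can be correct while the merging is wrong. Approximate matching relaxes trigger boundaries but doesn't forgive a wrong set of themes.

I considered whether hashing could distort this. With about a million slots and many n-gram features, collisions will occur. However, each example is sparse, most colliding features are rare, and informative ones are redundant. I'd expect a loss of roughly a point or less, with no reason for it to fall mainly on simple events.

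The dictionary also caps recall, since an excluded trigger can never be recovered. To reverse the ranking, though, it would have to cost simple events some twenty points more than binding. Words such as "expression" and "phosphorylation" are abundant in training, and your expansion adds variants, so that is implausible.

You should expect single-argument events to score clearly higher, at roughly 70–80% F against roughly 45–55% for binding. Phosphorylation may be among the best classes, although its smaller count will widen its bootstrap interval. Go ahead as planned, and if binding matches or beats the simple events, check the installation and scoring setup.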